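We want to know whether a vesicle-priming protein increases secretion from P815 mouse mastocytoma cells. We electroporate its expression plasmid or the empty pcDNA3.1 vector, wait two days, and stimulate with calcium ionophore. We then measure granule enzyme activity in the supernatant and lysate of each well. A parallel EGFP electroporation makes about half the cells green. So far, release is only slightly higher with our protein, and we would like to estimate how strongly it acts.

Every cell in a well contributes enzyme. Suppose a fraction p expresses the construct and releases R + d, while the rest release R. With similar enzyme stores per cell, the well gives

p(R + d) + (1 − p)R = R + pd.

Subtracting the control leaves pd, so your comparison shows only about half the effect. Raising the positive fraction to q should multiply that difference by q/p.

Your vector's neomycin-resistance cassette offers a way to raise it. Although stable lines take a week or more, one day of G418 can take electroporated RBL-2H3 cells from about half positive to nearly 90%, predicting a roughly 1.7-fold larger difference. The evidence is limited to one laboratory, line and dose, and the speed is unexplained, so P815 needs a pilot.

1. Electroporate an EGFP plasmid carrying the cassette, using your usual settings.
2. Allow 24 hours of drug-free recovery, then apply 0.6 mg/ml G418 until 48 hours. Leave a matching dish untreated.
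3. Measure the positive fraction of live cells by flow cytometry, obtaining p without drug and q with it. If they are similar, titrate G418 over the same window.
4. Count survivors. If positive cells are unharmed, relative yield is p/q. Start with at least double your usual cells until you know it.
5. If enrichment works, select test and empty-vector cells identically, so drug exposure cannot explain a difference. Confirm by blotting that transgene product per microgram rises.
6. At 48 hours, remove dead cells and stimulate equal viable numbers. Calculate release as supernatant/(supernatant + lysate), including unstimulated wells for each construct.
7. Check that selected controls still respond with low spontaneous release, and include a known enhancer before believing a negative result.

Some survivors will remain negative, so expect a little dilution to persist.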